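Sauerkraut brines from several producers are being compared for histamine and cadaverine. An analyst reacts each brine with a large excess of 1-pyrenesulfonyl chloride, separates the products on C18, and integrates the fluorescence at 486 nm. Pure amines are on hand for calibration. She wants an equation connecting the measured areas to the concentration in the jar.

Emission at this wavelength comes from excimers, formed when pyrenes on one molecule pair up. A linear polyamine gives one such product. Histamine can give three of equal, doubly labelled mass but very different retention.

Let c be the histamine concentration, fᵢ the fraction becoming product i, and kᵢ its response factor. Each area is then Aᵢ = kᵢfᵢc. Calibrating on one peak returns c multiplied by fᵢ(sample)/fᵢ(standard), so it fails if the split changes.

Adding the areas gives S = (k₁f₁ + k₂f₂ + k₃f₃)c. The fractions total one, so if the response factors are similar, S ≈ kc whatever the split.

This cancellation requires every term. Since the three-product pattern has had little independent checking, inject histamine on its own and collect all excimer peaks, across the full gradient, that scale with concentration and are lacking in a reagent blank.

It also requires clean areas. The third product elutes just after cadaverine, and merging would transfer A₃ to that amine. Require a resolution of at least 1.5.

Lastly, brine may change k. If so, add known concentrations x before extraction. Then S = k(c + x), and c equals intercept divided by slope.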